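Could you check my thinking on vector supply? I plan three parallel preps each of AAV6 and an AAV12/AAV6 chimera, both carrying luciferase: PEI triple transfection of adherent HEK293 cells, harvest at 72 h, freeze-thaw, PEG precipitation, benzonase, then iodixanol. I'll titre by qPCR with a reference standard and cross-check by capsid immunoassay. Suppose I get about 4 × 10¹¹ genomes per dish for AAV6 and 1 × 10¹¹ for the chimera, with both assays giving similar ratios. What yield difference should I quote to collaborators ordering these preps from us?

Quote a roughly fourfold lower yield for the chimera: about 1 × 10¹¹ vector genomes per dish, compared with 4 × 10¹¹ for AAV6. Collaborators should allow about four times as many dishes for the same number of genomes.

The comparison is sound because both vectors carry the same cargo, are made in parallel by the same process and are titred against the same reference standard. Any calibration error in the qPCR would shift both values together and largely cancel in the ratio. The capsid immunoassay gives a similar ratio by an independent method, which supports a real difference in recovered particles and suggests broadly similar proportions of full capsids.

Some of the gap could arise during harvest or purification, since different capsids can partition differently between cells and medium. That would matter if you were claiming an assembly defect, but your collaborators will receive material made by this very process, so the final recovered yield is the figure they need.

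For planning, an order of 1 × 10¹² genomes corresponds to about three dishes of AAV6 or ten of the chimera, before your usual margin for batch variation. You could write: “With our standard adherent HEK293 and iodixanol protocol, the chimeric luciferase vector yields about a quarter as much as AAV6.” Add the dish size and the range across your three preps so that they can see the expected spread.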